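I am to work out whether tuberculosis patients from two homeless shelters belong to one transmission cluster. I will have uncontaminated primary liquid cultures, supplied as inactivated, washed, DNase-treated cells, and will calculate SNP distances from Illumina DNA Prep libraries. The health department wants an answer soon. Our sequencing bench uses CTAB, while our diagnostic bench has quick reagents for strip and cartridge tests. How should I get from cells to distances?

Alkaline GenoLyse extracts of such cultures map about as well as CTAB extracts once ethanol-precipitated and bead-cleaned, so I needn't extract overnight. Heated Xpert buffer would leave me no genomes to compare, since its extracts fail library preparation even at high yield. A pncA PCR flags that failure, but a band can't promise the coverage my distances need.

Evidence is limited, so I'll split a few cultures, one low-yield, between GenoLyse and CTAB, and sequence those that amplify. I'll use GenoLyse for the cluster only if mapping and depth per read are comparable or better.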